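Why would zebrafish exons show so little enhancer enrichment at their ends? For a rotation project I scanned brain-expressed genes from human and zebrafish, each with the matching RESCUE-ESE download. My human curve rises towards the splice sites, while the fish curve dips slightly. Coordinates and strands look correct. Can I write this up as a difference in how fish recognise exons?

The fish download could produce that dip by itself. Roughly nine-tenths of its hexamers are absent from the human list, and these are C-rich and A-poor, the opposite of many confirmed enhancers. Tabulate composition for shared and unshared motifs against your coding background to see this.

Then ask the exons directly. Keep whole codons, halve each internal exon, and fit amino acid frequency against position for codons 2 to 34 from either end. Split leucine, serine and arginine into twofold and fourfold blocks. Fish and human slopes should agree closely.

For each list, count each group's codons across all frames and compute (observed − expected)/SD against random sets with genomic codon frequencies. Take the Spearman correlation with the slopes. Expect the human value to be negative and the fish value positive, meaning the fish list favours what its own boundaries avoid.

If so, redraw both curves using the human list and the 34 shared hexamers, provided each passes that correlation check. These replacements lack validation in fish, and the unusual motifs might serve weak splice sites, so report them separately. Claim no difference that depends on the list.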